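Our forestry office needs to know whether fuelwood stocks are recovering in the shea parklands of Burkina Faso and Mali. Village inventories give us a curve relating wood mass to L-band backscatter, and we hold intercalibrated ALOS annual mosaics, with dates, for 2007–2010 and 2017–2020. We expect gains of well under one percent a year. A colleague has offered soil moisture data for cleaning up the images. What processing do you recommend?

Difference every early year against every late year, as annual percentage change, and look for satellite-path combinations that disagree with their neighbours. One damp overpass can outweigh your expected recovery, and moisture regression may miss it, probably partly owing to the provider's earlier adjustments.

Within sliding windows about four paths across, separate combinations by acquisition interval. Mark those beyond the window's 10th–90th percentiles for either quartile or for the wooded fraction exceeding the overall median change. Reject areas marked in most windows. Build both period means with each year weighted by its unrejected pairs, then convert to wood mass.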